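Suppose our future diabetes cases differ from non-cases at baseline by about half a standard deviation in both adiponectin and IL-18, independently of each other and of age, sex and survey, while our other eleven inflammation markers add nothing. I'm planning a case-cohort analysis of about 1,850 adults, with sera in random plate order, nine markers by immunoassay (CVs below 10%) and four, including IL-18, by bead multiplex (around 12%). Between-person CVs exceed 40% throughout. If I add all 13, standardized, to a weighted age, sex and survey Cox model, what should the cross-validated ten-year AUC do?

The AUC responds to how well the fitted score ranks future cases above non-cases, so we can work from the separation you specify. Two independent shifts of half a standard deviation combine in quadrature to about 0.71, which alone gives an AUC near 0.69 for roughly normal markers. That information is additional to age, sex and survey because you have assumed independence from them.

The noisier multiplex could hide some of the IL-18 signal. However, a 12% assay CV against a between-person CV above 40% accounts for at most about 9% of the variance, shrinking the standardized difference by under 5%. Your 0.5 would become about 0.48, and if it already describes measured values, the loss is already included. Assay error would have to approach the between-person spread to matter much. Random plate order also keeps plate effects from systematically imitating case status.

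The eleven uninformative markers could imitate signal in the training data, but cross-validation turns that into a small penalty. With the few hundred cases I would expect in a sample like yours, fitting them should cost roughly 0.005 to 0.01 in AUC. It would take only a few dozen cases for that cost to threaten the gain. If none of the thirteen carried information, you would see an unchanged or slightly lower cross-validated AUC.

You should therefore see a clear rise. As a rough calculation, a base AUC of 0.60 would become about 0.71, one of 0.65 about 0.73, and one of 0.70 about 0.76. With the sampling weights and censoring handled in the evaluation as well as the fit, my best estimate is a gain of around 0.07 to 0.08, nearly all from adiponectin and IL-18. A model with just those two markers added should do marginally better than one with all thirteen.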